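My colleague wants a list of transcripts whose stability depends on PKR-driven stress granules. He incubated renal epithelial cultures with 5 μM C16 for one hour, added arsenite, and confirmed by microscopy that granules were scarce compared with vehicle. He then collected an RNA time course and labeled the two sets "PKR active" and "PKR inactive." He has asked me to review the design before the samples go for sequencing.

Hold the sequencing, because those labels assume a cause. This C16 exposure can suppress granules without reducing eIF2α phosphorylation. As with actinomycin D, HuR and TIA-1 enter the cytoplasm, which could itself affect transcript stability. Stain HuR in drug and vehicle cultures, both stressed and unstressed, and calculate each cell's mean nuclear intensity divided by mean cytoplasmic intensity. Blot phospho-eIF2α too. If the ratio drops while phosphorylation persists, use PKR depletion or find an inhibitory dose that leaves HuR nuclear. Relocation is not a proven cause, but it would undermine calling these transcripts PKR-dependent.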